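Read a crosslinking experiment hastily and you'll blame all the lost current on the link. You engineer two cysteines into an ion channel, join them with peroxide, and the current falls. But peroxide can also inhibit through one unpaired cysteine, possibly by oxidising it irreversibly, so you overstate the link's effect.

Now take mouse heart cells. Blocking late sodium current should shorten their electrical impulse. Ranolazine blocks that current, yet lengthens the impulse, probably by affecting other currents too. In each case an extra action reaches the readout, exaggerating one answer and reversing the other.

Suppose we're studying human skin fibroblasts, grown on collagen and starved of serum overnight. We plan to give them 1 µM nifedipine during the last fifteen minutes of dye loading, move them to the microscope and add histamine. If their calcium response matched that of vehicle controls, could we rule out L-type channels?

Notice that we would see only the drug's net effect. Whenever a reagent has two opposing actions on a signal, one can conceal the other. Nifedipine could be our ranolazine: if it pushed calcium steadily upward while blocking entry, we would dismiss channels that really contribute.

You couldn't deduce this from its label, but even 1 µM nifedipine can raise calcium in lung fibroblasts and some other non-excitable cells. For our skin cells that's a suspicion, so check. First depolarise with 50 mM KCl in place of equimolar NaCl. If cells answer histamine but ignore potassium, you have much better grounds for doubting L-type involvement. If calcium enters, take fresh cells, record two minutes before the drug, and keep imaging through five to ten minutes of wash-in. Do likewise with vehicle. Should nifedipine alone lift the trace, abandon it for an unrelated blocker that leaves the trace flat.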